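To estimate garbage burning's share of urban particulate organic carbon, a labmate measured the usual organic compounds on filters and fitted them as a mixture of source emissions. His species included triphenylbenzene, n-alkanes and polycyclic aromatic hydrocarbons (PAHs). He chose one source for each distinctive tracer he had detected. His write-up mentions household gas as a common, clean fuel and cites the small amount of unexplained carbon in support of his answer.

His selection rule leaves out gas, which belongs in the base model because residents burn it. Its carbon is slight, but its PAHs still need explaining, and garbage can swell by roughly half to help cover them. Fitting triphenylbenzene does not stop that, and goodness of fit barely responds. The small remainder he cites could itself be a symptom. He should add a gas profile, change nothing else, and report that result, keeping the original as a sensitivity case. That comparison matters because evidence on the shift's size is still scant.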